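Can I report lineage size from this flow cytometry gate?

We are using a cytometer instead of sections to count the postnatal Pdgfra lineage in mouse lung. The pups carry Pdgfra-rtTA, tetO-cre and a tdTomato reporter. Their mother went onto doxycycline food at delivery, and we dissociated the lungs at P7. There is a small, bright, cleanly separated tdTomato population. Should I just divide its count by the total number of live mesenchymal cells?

Best answer: That ratio would probably make the lineage look too small. A cytometer counts cells that never recombined as negative, however bright the others are. Your pups received doxycycline only through nursing, which probably supplies too little for thorough induction.

Stain for PDGFRα and find what fraction of the positive cells express tdTomato. This gives your labeling efficiency.

For the next litter, keep the mother on normal food until delivery. At P0, give each pup 100 mg/kg doxycycline intraperitoneally through a 30-gauge or finer needle, checking for leaks. At 10 mg/mL in sterile saline, that is 10 µL per gram. Then feed the mother 625 mg/kg doxycycline chow through P7. Injecting her instead would not bypass the milk. Run undosed pups of the same genotype to establish background, and interpret the gate as reflecting a week of induction.

The gain from injecting pups has not been well quantified, so compare efficiency between your two litters, using identical digestion and gates, before reporting a lineage size.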